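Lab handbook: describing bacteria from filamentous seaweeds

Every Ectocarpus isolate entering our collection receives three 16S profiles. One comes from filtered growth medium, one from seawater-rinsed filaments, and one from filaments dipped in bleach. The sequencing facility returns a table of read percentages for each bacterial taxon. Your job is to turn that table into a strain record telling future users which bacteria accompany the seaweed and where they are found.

1. Compare rinsed filaments with medium. Enrichment on rinsed material is your best evidence of association, because rinsing retains both attached and internal bacteria.
2. If bleach depletes an associated taxon, enter both percentages and write "closely associated, location unresolved." Do not write "epibiont," because even a resident of algal cells can go from around a third of reads to less than 5%.
3. List the possible causes: surface attachment, destruction of internal DNA, or an internal bacterium with an abundant external stage. All would recur on repetition, so matching replicates cannot decide among them.
4. Build a phylogeny and check 18S profiles. Obligately intracellular ancestry favors replication inside a host, but that host could be a contaminating protist.
5. Image before entering a location. Use taxon-specific fluorescence in situ hybridization with an antisense control, and inspect many filaments in orthogonal confocal views, since flat projections confuse wall-bound and internal signal.
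6. Leave the percentages uncorrected. Internal DNA damage remains a hypothesis, and the scant evidence comes from microalgae. Your images will show whether depleted taxa live inside this seaweed.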